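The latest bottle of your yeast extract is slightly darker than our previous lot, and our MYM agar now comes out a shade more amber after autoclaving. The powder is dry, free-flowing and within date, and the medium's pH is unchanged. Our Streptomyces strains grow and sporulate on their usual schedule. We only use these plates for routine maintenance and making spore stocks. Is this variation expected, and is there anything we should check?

Yes, this is expected, and you can keep using the bottle. Yeast extract is a biological product whose colour varies between lots, and autoclaving deepens the difference as its amino acids brown with the maltose in MYM.

Dry, free-flowing powder, unchanged pH, and normal growth and sporulation already cover everything worth checking for maintenance plates and spore stocks. Just note the lot number and the date you switched, and keep the lid tight, since the powder absorbs moisture readily.

If you'd like paler plates, autoclave the maltose separately and take the medium out promptly after the cycle, but your strains don't need the change.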